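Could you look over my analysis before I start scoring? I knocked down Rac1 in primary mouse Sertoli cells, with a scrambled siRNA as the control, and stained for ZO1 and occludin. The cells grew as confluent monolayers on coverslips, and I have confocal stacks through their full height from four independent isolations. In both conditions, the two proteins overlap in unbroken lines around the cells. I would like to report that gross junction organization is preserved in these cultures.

Your images suit that claim. Overlapping ZO1 and occludin can mislead in testis cross-sections, which cut the junctional mesh edge-on and make broken and connected networks look alike. Your cells lie flat on coverslips, so you already see each entire border from above.

Go ahead with the stacks you have. Project them with identical settings, hide the group labels, and count the fraction of cells with complete outlines. Compare conditions using each isolation as one replicate. If the scores agree, report that gross organization is preserved in culture.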